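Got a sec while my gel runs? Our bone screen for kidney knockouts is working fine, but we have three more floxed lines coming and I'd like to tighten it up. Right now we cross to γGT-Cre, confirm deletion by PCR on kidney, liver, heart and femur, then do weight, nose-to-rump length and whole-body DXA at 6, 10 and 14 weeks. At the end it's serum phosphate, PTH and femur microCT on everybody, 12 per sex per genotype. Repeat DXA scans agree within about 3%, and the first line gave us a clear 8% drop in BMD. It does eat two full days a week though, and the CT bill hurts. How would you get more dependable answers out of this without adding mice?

I'd first check the spine, then scan less often and spend the time on positioning and controls. γGT-Cre can recombine in the spine while the femur tests negative, and malformed vertebrae can alter length and whole-body BMD independently of the kidney.

1. Add vertebra with disc and, separately, spinal cord to the deletion PCR for every line, since the effect depends on the gene. Score tails from birth and radiograph spines. If you have reporter tissue, section that too.
2. Report spine and femur separately, and look at each image, because whole-body BMD hides regional effects and deformity. Try this on your existing scans first. The 8% drop is more convincingly systemic if the femur shares it.
3. Tighten the DXA, since 1 to 2% repeatability is achievable. Use a positioning jig, one blinded analyst and a daily phantom, and exclude the head.
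4. Drop the 6 and 10 week scans unless onset matters, but keep weight and length. Make 14 week femur BMD your primary endpoint.
5. Bank femurs and L4 from everyone in 70% ethanol after fixation. CT a random six per group, finishing the set if DXA, serum or CT hints at anything. Scan them all if you expect a subtle trabecular effect, which DXA can miss.
6. Bleed at a fixed time after a four hour fast, and add calcium, BUN and spot urine phosphate and creatinine.
7. Analyze sexes together, with sex, its genotype interaction and litter in the model. Check BMD with and without adjusting for size.

If you've never tested Cre alone, reassign some controls to that once, as it serves all three lines.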